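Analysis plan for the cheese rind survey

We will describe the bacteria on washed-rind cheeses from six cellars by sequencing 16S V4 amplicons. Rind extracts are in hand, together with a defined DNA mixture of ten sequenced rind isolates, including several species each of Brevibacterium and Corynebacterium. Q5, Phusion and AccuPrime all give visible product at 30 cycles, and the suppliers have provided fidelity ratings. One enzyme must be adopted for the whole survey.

Close relatives share each reaction, so unfinished strands can prime across species and form chimeras. Fidelity ratings do not predict this, and enzymes can differ severalfold. We will therefore sequence the defined mixture with each enzyme, at 30 cycles and fewer, and calculate the percentage of reads at least three bases closer to any possible two-parent chimera than to any reference. Among conditions with adequate yield and denoised accuracy, we will adopt the one with the lowest percentage, because denoising corrects most miscopied bases while chimera detection remains incomplete.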